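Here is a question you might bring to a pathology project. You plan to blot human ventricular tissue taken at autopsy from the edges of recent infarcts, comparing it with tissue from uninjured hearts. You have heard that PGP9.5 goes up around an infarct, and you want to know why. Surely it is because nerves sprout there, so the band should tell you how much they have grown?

In mice, we can say plainly where the extra protein comes from: mainly cardiomyocytes. PGP9.5 is the enzyme UCHL1, and muscle cells make some three quarters of it before there is any injury. Human cardiomyocytes beside a recent infarct also show an increase. How much of your human band they account for is less certain, particularly in the healthy controls, so don't borrow the mouse fraction. Nerves may sprout as well, but the band can rise without them.

So keep a block from each heart. Stain infarcted and control sections for PGP9.5 plus sarcomeric α-actin, with the same exposure and an isotype control. If myocytes stain above background, your band contains muscle protein. Remember that they can also contribute at levels your eye will miss.

To look for sprouting, I would reach first for an independent marker such as tyrosine hydroxylase. Measure sympathetic fiber area outside myocytes, divide by myocardial area, and compare matched regions. For this project, put "total myocardial UCHL1" on the blot's axis, and let the fibers decide whether nerves grew.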